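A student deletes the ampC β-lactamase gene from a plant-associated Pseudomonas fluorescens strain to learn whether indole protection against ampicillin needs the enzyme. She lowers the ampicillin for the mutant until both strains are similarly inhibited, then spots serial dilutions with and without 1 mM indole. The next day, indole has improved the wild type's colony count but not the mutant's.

Question 1. Has she shown that ampC is required?

No. She has shown only that protection was undetectable at one concentration. Deleting a gene can raise or lower the amount of indole that works, and equalising antibiotic inhibition does not rule that out. Support for this is qualitative and chiefly from P. aeruginosa, so she needs her own dose curves.

Question 2. How should she obtain them?

She should cross each strain's ampicillin dose, and a no-drug control, with 0, 0.1, 0.25, 0.5 and 1 mM indole, housing each level separately and counting at 24 hours. Protection is P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N is the viable count at ampicillin dose a and indole dose i. A still unprotected mutant also gets 0.05 mM, 2 mM if tolerated, and neighbouring drug doses.

Question 3. What if the mutant were reproducibly protected only at 2 mM?

Then ampC would not be strictly required, although it would appear to influence the effective dose. A requirement within her range would need a curve that stays flat at every tolerated dose and recovers when ampC is put back.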